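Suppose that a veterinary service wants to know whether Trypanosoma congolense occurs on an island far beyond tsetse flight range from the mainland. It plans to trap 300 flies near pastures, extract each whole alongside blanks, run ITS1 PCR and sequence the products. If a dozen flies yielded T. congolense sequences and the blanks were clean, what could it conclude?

Processing an animal in one piece mixes what lives in it with what it has eaten, and so exaggerates infection. In tsetse, trypanosome DNA from blood is reportedly detectable for up to eight days in the abdomen, compared with 24 hours in the head. Prevalence surveys should therefore use the head and proboscis.

Some of these twelve flies might indeed hold only residue. But the question is whether the parasite occurs on the island, and a swallowed parasite came from an animal there. Infection and residue give the same answer. Whole-fly extraction is appropriate, and the service could conclude that T. congolense is present.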